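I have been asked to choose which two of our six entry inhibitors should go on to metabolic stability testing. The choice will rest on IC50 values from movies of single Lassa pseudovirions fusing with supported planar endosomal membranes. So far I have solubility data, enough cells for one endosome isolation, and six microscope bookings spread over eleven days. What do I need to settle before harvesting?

The ranking depends on membranes that still support fusion on day eleven, so storage comes first. I will keep the endosomes at 4 °C, label them "do not freeze", and make membranes as needed.

My habit would be to put six aliquots at −80 °C. But thawed endosomes can form malformed membranes on which particles dock normally and never fuse. Every dose would look potent, I would have no curve to fit, and the material would be gone.

Refrigerated endosomes last up to two weeks, losing roughly a quarter of their fusion permissiveness. That could flatter whichever compound I test last. The figure comes from only one laboratory, so I will track the decline myself instead of correcting by it.

I will check membrane smoothness and vehicle efficiency, meaning fused divided by docked particles, when fresh and at each booking. For every dose, inhibition is 1 − (treated efficiency / that day's vehicle efficiency). Only sessions with smooth membranes and working controls will feed the IC50 fits that decide which two compounds advance.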